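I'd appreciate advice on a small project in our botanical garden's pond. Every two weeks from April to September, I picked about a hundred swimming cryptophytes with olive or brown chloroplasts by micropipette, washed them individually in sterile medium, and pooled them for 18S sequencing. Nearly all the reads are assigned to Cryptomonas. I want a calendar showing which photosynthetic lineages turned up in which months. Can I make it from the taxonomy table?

Yes, build the calendar directly from your taxonomy table. Genus names become a poor guide to photosynthesis when DNA comes from bulk water, because cryptophytes lacking chloroplasts can apparently be classified beside pigmented ones. Excluding the familiar heterotrophs, CRY1 and Goniomonas, does not resolve that, and cells have to be scored for plastids. You already saw chloroplasts in every cell that entered your tubes, so that ambiguity does not arise.

Denoise the reads, remove chimeras and contaminants, and keep the cryptophyte variants. Group very similar variants into lineages, since one cell can carry slightly different 18S copies. Apply the same detection threshold throughout, then draw a grid with lineages as rows and collection dates as columns, marking each detection.

Describe it as the photosynthetic lineages detected among picked cells. Hand picking favors large, conspicuous swimmers, and a hundred cells can easily miss a rare lineage, so an empty square does not prove absence from the pond. You need no extra staining or counting for this calendar.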